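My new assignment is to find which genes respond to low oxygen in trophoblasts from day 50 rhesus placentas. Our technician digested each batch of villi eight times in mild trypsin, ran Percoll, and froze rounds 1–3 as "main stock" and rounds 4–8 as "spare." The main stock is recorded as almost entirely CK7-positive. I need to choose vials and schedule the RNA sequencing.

The spare vials are probably the ones I want. Late digests can give abundant trophoblasts with little stroma after Percoll and plating, whereas roughly half of an early pool may be unidentified CK7/vimentin double-positive cells. CK7 alone would pass that mixture, and I could attribute its oxygen response to trophoblasts. Support for this pattern is limited, so I will thaw both stocks and co-stain after 24 hours. I will use rounds 4–8 for sequencing if they attach well and at least 90% of all cells are CK7-positive and vimentin-negative.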